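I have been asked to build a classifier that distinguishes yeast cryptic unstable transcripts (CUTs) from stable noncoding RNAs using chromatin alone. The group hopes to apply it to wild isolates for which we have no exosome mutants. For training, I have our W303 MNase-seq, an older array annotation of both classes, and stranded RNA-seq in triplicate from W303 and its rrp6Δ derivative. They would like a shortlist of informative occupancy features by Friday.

The classifier will learn whatever my positive examples share, so the labels come before the features. A CUT earns its name by building up without Rrp6, and nobody has checked that these do so in our cells. If some are ordinary stable RNAs, they will bring their 3′ nucleosome gap along. I might then throw away a useful feature because both classes seem to have it.

I'll scale each library to ten million mapped reads, average the triplicates, and take (mutant + 1)/(wild type + 1) base by base on each strand. An entry passes if it stays around twofold or higher.

There should be time for fresh calls too, using a hidden Markov model that prefers long segments of that ratio. After excluding rRNAs, snRNAs, snoRNAs and artefacts of genotype, I'll join same-strand pieces up to 450 bp apart, pending RT-PCR. Anything shorter than 100 nucleotides or in the bottom third of nonzero mutant coverage goes. A call matches an old entry when they share at least 25% of either one's length.

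Next I'll plot fold change against coverage for passes and failures. Well-covered failures are doubtful CUTs, and faint ones are undecided. Neither belongs among my stable examples, because another nuclease could be removing them.

The figure that matters most shows all entries, passes and failures as three curves, over unscaled 500 bp windows at starts and at ends. Coding genes and stable noncoding RNAs will be my references. Only passes become training positives, and anything carried mainly by failures is not a CUT feature. A dip that remains among passes needs checking for adjacent genes and MNase preference.

Before sending the shortlist, I'll move the cutoff a little each way, compare my boundaries with independent end maps, and look for data from a second strain. Scattered ends could flatten a real dip, so flatness would mean only that I see no well-defined depleted region.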